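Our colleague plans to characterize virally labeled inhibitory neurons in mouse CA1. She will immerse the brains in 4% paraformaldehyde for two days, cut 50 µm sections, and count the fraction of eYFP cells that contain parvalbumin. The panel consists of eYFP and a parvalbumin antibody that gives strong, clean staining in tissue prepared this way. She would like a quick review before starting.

The plan is sound. Two days in 4% paraformaldehyde causes trouble when long-range hippocampal inhibitory neurons are being checked for nNOS. Many then go undetected, which makes the label seem poorly targeted and calls for less than 24 hours in 1% fixative. Her count, however, depends only on parvalbumin, and her antibody already performs well after the standard treatment. With no nNOS stain in the panel, there is no reason to replace a working protocol. She should fix in 4% and count the double-labeled cells as planned.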